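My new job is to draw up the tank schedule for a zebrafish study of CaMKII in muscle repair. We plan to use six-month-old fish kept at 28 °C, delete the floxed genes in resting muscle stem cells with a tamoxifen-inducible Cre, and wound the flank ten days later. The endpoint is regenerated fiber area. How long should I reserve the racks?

Those ten days assume that an enzyme is gone because we have done something to remove it. Enzymes that escape removal keep working, and their effects get credited elsewhere. When a sugar-interconverting enzyme is filtered from an assay, for instance, traces probably pass through and make the next enzyme look less selective than it is.

Our resting cells could carry old kinase into the wound, and normal healing would then persuade us that it is irrelevant. In mouse satellite cells, CaMKII can apparently last three months after deletion, so merely waiting is unreliable. For fish I can only suspect this.

Before fixing dates, I'll blot freshly isolated stem cells at day ten. If the protein has vanished, I'll book one repair period. Otherwise I'll book two, with spare fish. A first wound should dilute the kinase, and I'll pilot how long full regeneration takes, since the eight-week allowance comes from mice. Once myoblasts from the spares confirm protein loss, we'll wound the same site and measure that second repair.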